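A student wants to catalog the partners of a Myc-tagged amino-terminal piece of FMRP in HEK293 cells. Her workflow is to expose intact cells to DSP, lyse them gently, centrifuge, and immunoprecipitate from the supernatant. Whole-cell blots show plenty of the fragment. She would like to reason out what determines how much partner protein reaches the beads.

The usual 0.5–2 mM DSP secures contacts but can make this bait mostly insoluble. Partner yield is roughly total bait × fraction soluble × partner retained per bait. Raising the dose may improve the last factor while collapsing the middle one, so solubility sets the ceiling, possibly 100-fold below convention and beyond a few halvings. She should therefore start near 10 µM for 30 minutes at room temperature, titrate across 0.5–100 µM, and blot both fractions. Because evidence is limited, her blots decide: she keeps the highest dose leaving bait and partner pellet-to-soluble ratios near untreated values.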